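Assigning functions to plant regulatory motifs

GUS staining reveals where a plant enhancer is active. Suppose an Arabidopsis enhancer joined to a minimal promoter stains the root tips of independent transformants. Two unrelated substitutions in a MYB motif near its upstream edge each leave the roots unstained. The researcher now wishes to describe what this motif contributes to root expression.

Calling the motif an essential activator site could assign necessity to something the enhancer can do without. Both substitutions might cause local damage that inactivates the remainder, although how often this happens in plants is unknown. First delete the motif with its surrounding region. Reduced staining supports activation. If staining survives, invert 50–80 bp around the site in both normal and substituted enhancers. Blue roots from both favor local disruption. Deletion can also conceal an activator by removing a nearby repressor. Before ruling activation out, especially if inversion restores nothing, mutate flanking sites alone and with the substitution, looking for stronger or recovered staining.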